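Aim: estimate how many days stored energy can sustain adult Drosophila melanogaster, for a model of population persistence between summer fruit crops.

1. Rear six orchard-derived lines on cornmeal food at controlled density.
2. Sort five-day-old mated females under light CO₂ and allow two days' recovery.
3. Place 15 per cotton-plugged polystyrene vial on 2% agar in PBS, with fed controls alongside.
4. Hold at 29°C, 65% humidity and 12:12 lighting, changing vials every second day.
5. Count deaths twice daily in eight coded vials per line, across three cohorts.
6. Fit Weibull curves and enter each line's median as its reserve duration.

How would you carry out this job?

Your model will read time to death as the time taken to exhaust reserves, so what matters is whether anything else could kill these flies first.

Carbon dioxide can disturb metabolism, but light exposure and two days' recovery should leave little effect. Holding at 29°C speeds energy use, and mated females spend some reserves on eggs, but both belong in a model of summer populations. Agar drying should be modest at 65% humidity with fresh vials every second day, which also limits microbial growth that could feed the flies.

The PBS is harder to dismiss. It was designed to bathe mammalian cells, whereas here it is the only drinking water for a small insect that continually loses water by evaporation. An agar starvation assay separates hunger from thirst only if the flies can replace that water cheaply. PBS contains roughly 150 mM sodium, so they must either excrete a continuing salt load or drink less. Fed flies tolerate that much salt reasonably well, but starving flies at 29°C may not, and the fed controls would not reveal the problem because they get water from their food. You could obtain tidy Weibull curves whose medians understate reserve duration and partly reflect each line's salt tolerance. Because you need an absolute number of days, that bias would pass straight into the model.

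What, then, would deprive these flies of energy and nothing else? Deionized water avoids excess sodium but replaces none of the ions they lose, so it could impose a limit of its own. Modest, balanced minerals seem safer, though the size of any benefit in your lines has to be measured.

I would split the first cohort between PBS agar, water agar and 2% agar made with the mineral and buffer base of the defined holidic diet, leaving out its organic nutrients. Earlier death on one of these essentially calorie-free media would mean that something besides reserves is setting the time. Use the medium giving the longest survival for the main experiment, and confirm that triglyceride and glycogen are nearly exhausted in dying flies before calling the medians reserve duration.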